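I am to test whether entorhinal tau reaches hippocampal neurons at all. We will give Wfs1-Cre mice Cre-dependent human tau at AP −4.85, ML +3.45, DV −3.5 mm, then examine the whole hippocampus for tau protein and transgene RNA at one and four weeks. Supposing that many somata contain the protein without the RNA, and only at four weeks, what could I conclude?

I am letting a single marker choose my source cells, and markers can take in extra populations beyond the territory where they were validated. That could happen here. Wfs1-Cre gives CA1-selective spread at DV −3.3, but dentate spread with weaker CA1 labeling at −3.7, possibly through ventral stellate cells. Our depth lies between them, so we may well load both routes.

To mislead me, though, that mixture needs a claim about which route carried the tau, and my question makes none. Both routes begin in entorhinal cortex, and both end within the tissue I am scoring. A dentate recipient answers it as well as a CA1 recipient does.

I will keep the coordinates and take the ordinary reading: protein arriving late in cells without transgene RNA supports transfer to hippocampal neurons.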